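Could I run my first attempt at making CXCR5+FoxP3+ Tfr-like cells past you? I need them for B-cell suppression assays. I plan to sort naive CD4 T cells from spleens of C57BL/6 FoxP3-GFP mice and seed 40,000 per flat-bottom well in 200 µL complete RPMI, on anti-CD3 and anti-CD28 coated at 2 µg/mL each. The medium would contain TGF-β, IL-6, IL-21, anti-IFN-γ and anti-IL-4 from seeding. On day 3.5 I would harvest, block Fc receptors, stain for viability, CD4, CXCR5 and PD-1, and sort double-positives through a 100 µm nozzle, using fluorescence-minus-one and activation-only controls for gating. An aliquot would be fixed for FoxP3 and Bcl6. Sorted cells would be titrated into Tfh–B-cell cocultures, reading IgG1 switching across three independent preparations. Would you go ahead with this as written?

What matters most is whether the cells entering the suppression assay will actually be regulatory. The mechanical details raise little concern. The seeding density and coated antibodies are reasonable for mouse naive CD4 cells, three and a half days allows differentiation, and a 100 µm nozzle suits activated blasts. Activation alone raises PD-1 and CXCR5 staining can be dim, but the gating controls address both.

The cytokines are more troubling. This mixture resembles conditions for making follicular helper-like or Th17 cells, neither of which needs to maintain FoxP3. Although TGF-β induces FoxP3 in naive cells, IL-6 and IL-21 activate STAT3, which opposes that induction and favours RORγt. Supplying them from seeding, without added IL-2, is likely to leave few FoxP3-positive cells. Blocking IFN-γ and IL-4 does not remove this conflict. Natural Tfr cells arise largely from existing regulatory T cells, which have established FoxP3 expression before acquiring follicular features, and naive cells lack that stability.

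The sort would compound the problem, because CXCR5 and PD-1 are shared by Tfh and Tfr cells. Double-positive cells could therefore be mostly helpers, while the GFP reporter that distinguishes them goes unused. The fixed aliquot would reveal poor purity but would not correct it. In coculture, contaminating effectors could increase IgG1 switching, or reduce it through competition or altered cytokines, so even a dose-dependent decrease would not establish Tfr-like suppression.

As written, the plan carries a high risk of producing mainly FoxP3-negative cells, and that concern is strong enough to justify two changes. The first concerns the assumption behind the cocktail, which is that each marker needs its own signal: TGF-β for FoxP3, and IL-6 with IL-21 for CXCR5. That seems safe because each half is a familiar recipe, and real Tfr cells carry both programmes. But if the second half blocks the first, is it needed at all?

Reasoning shows the threat to FoxP3 but cannot say where CXCR5 would otherwise come from. That part comes from a limited set of experiments on naive mouse cells: TGF-β given at activation, with IFN-γ and IL-4 blocked, induces CXCR5 as well as FoxP3. Around 40% of cells can carry both by day 3.5, although yields may vary between laboratories, whereas including IL-6 and IL-21 leaves almost none with FoxP3. Naive cells are therefore a suitable start. Their own IL-2 is enough to support FoxP3, and adding more suppresses CXCR5.

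So leave out both IL-6 and IL-21, and culture 40,000 naive cells per well for 3.5 days, starting with 5 ng/mL TGF-β and 10 µg/mL each of anti-IFN-γ and anti-IL-4. The second change is to sort on GFP together with CXCR5. Your fixed aliquot will then show whether those cells contain FoxP3 protein and Bcl6 before you interpret any suppression.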